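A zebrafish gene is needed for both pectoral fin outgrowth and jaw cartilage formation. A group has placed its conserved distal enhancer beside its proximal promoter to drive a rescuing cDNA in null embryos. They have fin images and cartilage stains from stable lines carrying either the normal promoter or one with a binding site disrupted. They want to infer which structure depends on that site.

A larva scores as rescued when expression in the relevant tissue meets that tissue's need. As a simple model, let the core and remaining promoter supply C, the binding site M, and the enhancer's flanks F. Call the threshold T.

A trimmed construct rescues if C + M ≥ T, and its mutant fails if C < T. Both can hold while C + F ≥ T. Thus the obvious comparison can label a site essential although an enhancer with its flanks would manage without it.

To find out, supply the flanks. Build intact constructs with the short enhancer and with several kilobases of native surrounding sequence. Across independent lines, calculate rescued transgenic null larvae divided by those scored, separately for fins and jaws. Make the mutations on the fragment closest to wild type for both, and retest any double loss with a longer one.

The additive model is only illustrative, as flanks might act through spacing, and their benefit here is untested. Confirm absolute requirements by editing the endogenous site.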